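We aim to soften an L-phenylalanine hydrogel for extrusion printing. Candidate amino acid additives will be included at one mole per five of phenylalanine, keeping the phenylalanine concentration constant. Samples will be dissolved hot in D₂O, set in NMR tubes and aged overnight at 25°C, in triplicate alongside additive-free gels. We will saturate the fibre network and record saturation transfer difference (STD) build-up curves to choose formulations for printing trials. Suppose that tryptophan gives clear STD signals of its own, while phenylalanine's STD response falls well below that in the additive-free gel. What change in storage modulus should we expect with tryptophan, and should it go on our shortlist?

We start with what STD measures. We saturate the fibres and detect that saturation on dissolved molecules that have touched them and come off again. Tryptophan's signals therefore suggest that it exchanges with the network. Direct irradiation could mimic this, but even if we grant real contact, we have not learned whether tryptophan caps fibres, coats them or joins them together.

Next we take the fall in phenylalanine's response. Solvent, ageing and total phenylalanine are matched, and triplicates should expose erratic setting. However, STD is expressed relative to the dissolved phenylalanine signal, and fixing the total does not fix that pool. If tryptophan keeps more phenylalanine in solution, we have a larger reference signal and less fibre, giving lower STD and probably a softer gel.

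Now suppose that tryptophan stabilises the fibres, so that phenylalanine exchanges more slowly, or bundles them, so that less surface is exposed. We again get lower STD, but the gel could be stiffer. Or tryptophan might simply displace phenylalanine from surface sites, lowering its STD while leaving the load-bearing network unchanged. At one mole per five, we have ample additive for that, since only a small fraction of the phenylalanine lies at fibre surfaces.

Can the build-up curves separate these cases? Initial slopes reduce the bias from relaxation, but still mix bound fraction, exchange rate and transfer efficiency. Reference integrals could tell us whether the dissolved pool grew, yet storage modulus also depends on fibre length, thickness and junctions, which those integrals do not report.

We therefore cannot predict even the direction of the modulus change, and shortlisting on STD risks both choosing a stiff gel and discarding a useful additive. We should run oscillatory rheology on the candidates and the additive-free gel, prepared identically in the printing solvent, and shortlist tryptophan only if it lowers the storage modulus and the gel recovers after shear.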